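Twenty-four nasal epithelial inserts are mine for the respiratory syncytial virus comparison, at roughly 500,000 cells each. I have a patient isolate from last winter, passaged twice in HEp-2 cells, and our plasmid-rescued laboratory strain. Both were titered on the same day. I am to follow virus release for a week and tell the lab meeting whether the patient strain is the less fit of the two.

Matching infectious units will not match everything in these tubes. Two passages may have left the isolate with defective particles that hinder replication and trigger interferon. Even the customary MOI of 0.01 could deliver enough to make it lose unfairly.

I will spend eighteen inserts on triplicates of both viruses at MOIs of 0.001, 0.01 and 0.1, which require 500, 5,000 and 50,000 infectious units. My headline comparison, chosen today, is 0.001. Should any insert there stay uninfected, both viruses move to about 0.003.

Using log titers, with insert as a repeated measure, I will ask whether the gap depends on dose. Equal growth at the bottom dose with stunted isolate curves above it would point to the preparation, and I would not present that as lower fitness. Separation at all three doses before titers level off would favor a real difference. Separation at the bottom alone might reflect slower spread.

The choice of 0.001 comes from sparse influenza evidence, and this virus may behave differently. To confirm an artifact, I would rerun 0.001 and 0.1 with a separately grown isolate stock and see whether the deficit disappears.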